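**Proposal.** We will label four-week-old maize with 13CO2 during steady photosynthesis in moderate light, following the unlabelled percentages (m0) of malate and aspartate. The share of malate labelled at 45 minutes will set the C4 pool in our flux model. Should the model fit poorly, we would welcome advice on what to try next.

**Review.** You assign everything labelled to one pathway. A signal with several sources overstates any one of them, however repeatable it is. Antibody blots for DNA:RNA hybrids, for instance, can read consistently high because double-stranded RNA also binds.

Your extra source would probably be non-photosynthetic malate labelling over minutes. Including it would enlarge the pool and make its turnover look slow, so you might reject a sound model.

Treat the plateau as an upper bound, and re-estimate the pool against aspartate, which is almost entirely active. Quench replicates at 0, 5, 10 and 20 s, regress malate m0 on aspartate m0 across individual samples, and use 100 minus the intercept as the active percentage. Maize results are mixed and the gap can be small, so compare both estimates from one time course before refitting.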